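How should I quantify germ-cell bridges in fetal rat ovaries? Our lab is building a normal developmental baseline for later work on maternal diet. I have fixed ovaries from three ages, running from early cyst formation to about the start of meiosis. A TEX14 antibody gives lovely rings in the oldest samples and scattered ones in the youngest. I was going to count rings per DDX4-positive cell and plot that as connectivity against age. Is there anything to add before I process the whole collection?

Add RacGAP, and make it the marker you count. In mouse ovaries, a bridge forms first and gathers TEX14 later. About half lack it at E12.5, whereas only about a tenth lack it at E14.5, so a TEX14 curve can rise almost twofold without any extra connections. Your scattered early rings might reflect the same lag.

The mouse evidence is limited, and those proportions are not established for rats. Do not borrow them as correction factors. You can find out what happens in your tissue this way.

1. Co-stain a few ovaries from each age for RacGAP, TEX14 and DDX4, preferably with a membrane label. Check that almost all TEX14 bridges also carry RacGAP. If they do not, troubleshoot before continuing.
2. Acquire stacks with planes at most 0.5 µm apart, as you are looking for objects around a micrometer wide.
3. Leave TEX14 out of the display while you tally RacGAP rings and side-view bars between pairs of germ cells. This gives B. Follow each through the stack, since RacGAP also lights up ordinary midbodies and their remnants.
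4. Go back and rate TEX14 on each as absent, partial or complete. Anything above absent goes into T.
5. Tally the germ cells in the same region to get N.
6. For every ovary, calculate B/N (abundance), 2B/N (connections per cell) and T/B (the share that is maturing or mature).

Avoid the tempting shortcut of accepting only double-labeled rings, which loses exactly the bridges that TEX14 alone would miss.

If T/B rises with age, your original plot would have mixed maturation with abundance. If it is high throughout, TEX14 is a fair proxy at those stages, though you should recheck it in each diet group. Either way, staining cannot prove that RacGAP-only rings are open, and these counts will not give you cyst sizes.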